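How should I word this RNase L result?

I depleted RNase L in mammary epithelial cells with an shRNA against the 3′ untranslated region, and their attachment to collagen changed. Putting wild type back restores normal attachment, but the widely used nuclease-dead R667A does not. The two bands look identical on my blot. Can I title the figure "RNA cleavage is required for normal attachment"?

Best answer: Not yet. R667A could also alter conformation or partner binding, which equal bands cannot reveal, and another active-site mutant might share that defect. Add Y312A, which disrupts a contact with the activator 2-5A in a different domain. Match expression, check inactivity by assaying ribosomal RNA cleavage after 2-5A transfection, and repeat the attachment assay.

If Y312A rescues without residual activity, cleavage is probably dispensable despite R667A. If both fail, a requirement becomes more plausible, though unproven. For now, write "R667A does not restore attachment" and leave catalytic dependence unresolved.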